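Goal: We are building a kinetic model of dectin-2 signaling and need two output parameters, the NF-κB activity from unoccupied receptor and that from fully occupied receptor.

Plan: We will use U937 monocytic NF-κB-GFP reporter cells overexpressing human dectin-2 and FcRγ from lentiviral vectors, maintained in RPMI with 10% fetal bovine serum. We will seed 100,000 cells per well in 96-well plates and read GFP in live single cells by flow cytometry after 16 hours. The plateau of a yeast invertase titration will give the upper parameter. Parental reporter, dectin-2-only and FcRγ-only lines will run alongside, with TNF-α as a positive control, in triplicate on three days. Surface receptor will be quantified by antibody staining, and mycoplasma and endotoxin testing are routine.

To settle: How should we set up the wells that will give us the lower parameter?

A well without invertase gives us unoccupied receptor only if nothing else in it binds dectin-2. The receptor recognizes high-mannose glycans, and mammalian cells make some of these too. Our reporters will spend 16 hours settled against one another, surrounded by serum glycoproteins and material from dying cells. With both receptor and adaptor overexpressed, even weak binding could produce appreciable GFP. Overexpression could also cause signaling without any ligand, which is the activity we want, so a raised baseline would be ambiguous.

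Our controls deal with other explanations. Routine testing makes endotoxin and mycoplasma unlikely, and the parental line shows autofluorescence and background NF-κB activity. But the dectin-2-only and FcRγ-only lines each lack part of the overexpressed complex, so we would expect them to be quieter whether the baseline comes from empty receptor or from unintended ligands. Antibody staining counts receptors without telling us whether they are occupied.

Changing the culture conditions would not settle it cleanly. Removing serum leaves the cells' own glycans and may shift NF-κB activity, while sparse seeding leaves ligands on the same membrane. Chelating calcium would stop binding but also disturb signaling. And because GFP is long lived, any of these treatments could carry over signal made in the flask.

A receptor that cannot bind sugar avoids these problems. Changing the EPN motif in the binding site to QPD should largely remove mannose recognition while preserving association with FcRγ. I can't tell how much unintended binding we have, and it may be small, but I am fairly sure the present design would count it as activity of the empty receptor.

We should therefore take the lower parameter from a binding-site mutant line with FcRγ, given vehicle alone at the same density, in the same medium and for the same 16 hours, beside untreated wild-type wells. We should compare cells at matched surface staining, and confirm that the mutant no longer responds to invertase. If the baselines agree, ordinary untreated wells will serve from then on.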